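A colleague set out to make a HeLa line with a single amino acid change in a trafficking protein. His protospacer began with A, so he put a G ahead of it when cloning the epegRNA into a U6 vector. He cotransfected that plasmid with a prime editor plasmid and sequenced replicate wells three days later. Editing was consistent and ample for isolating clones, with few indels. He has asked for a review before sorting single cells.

Go ahead with the sort, and keep the guide as it is. Adding a G was a reasonable, standard way to support U6 transcription in this experiment.

The resulting 21-nucleotide spacer would deserve attention if the editor and guide arrived as a preassembled complex in virus-like particles. Cells then receive a small supply that soon decays, and the overhang can cut editing severalfold at some targets, probably in part through poorer loading. For that route, one would use 20 nucleotides, starting with either the native base or a substituted G.

He transfected plasmids, however, so his cells made fresh guide and editor for days. An added G is often tolerated under those conditions, and his own sequencing shows that the design does the job. Recloning would delay him with no clear benefit.

He should report efficiency as reads with the intended change and no indel over total aligned reads, and use that figure to judge how many clones to grow. He should then genotype each clone to establish whether all copies of the locus carry the change.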